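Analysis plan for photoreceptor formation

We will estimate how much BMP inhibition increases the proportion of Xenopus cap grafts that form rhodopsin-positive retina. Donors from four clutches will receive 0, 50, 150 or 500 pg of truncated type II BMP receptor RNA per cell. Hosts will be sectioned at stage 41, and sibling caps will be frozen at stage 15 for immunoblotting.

The truncated receptor can inhibit Activin/Nodal even at partial BMP blockade, which favors retina and would inflate our estimate. We will therefore quantify loading-normalized phospho-Smad2 and phospho-Smad1/5/8 against clutch controls. Our primary contrast will use the dose inhibiting BMP most while phospho-Smad2 remains within control variability. Should none qualify, we will report a dual-inhibition effect. Because the literature is divided, these blots will determine selectivity.

Extensions beyond frog caps will include arms with and without Activin/Nodal inhibition, since maintained dual blockade can repress eye-field genes in adherent human embryonic stem cells.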